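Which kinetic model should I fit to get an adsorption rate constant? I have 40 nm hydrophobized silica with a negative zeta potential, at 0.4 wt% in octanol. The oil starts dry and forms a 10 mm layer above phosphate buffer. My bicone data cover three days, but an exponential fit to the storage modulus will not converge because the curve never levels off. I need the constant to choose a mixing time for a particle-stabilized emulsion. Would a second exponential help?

Hold off on fitting, because the curve may describe particles piling up. Oil/water interfaces are usually negative and can repel your silica despite its coating. As octanol takes up water, the particles can aggregate and drop onto the interface, where a bicone senses them whether or not they are attached.

Two tempting checks will not clear you. Stokes' law predicts only micrometers per day for single particles, but aggregates travel far faster. Presaturating the oil supplies the destabilizing water immediately, so it may strengthen the artifact. Try this instead.

1. Most importantly, test settling against water content. Leave dispersions for three days in dry, partly wet and saturated octanol, plus dry octanol over buffer. Record haze and supernatant concentration as you go. Use your cell's material and oil depth, since plastic tubes can hide settling.

2. Calculate the deposit in monolayers as N ≈ ΔcH/(0.6ρd), using the mass concentration lost Δc, oil depth H, particle density ρ and diameter d. If you lost a tenth of your silica, Δc would be about 0.33 kg/m³. Taking ρ as 2,200 kg/m³ gives roughly 60 monolayers.

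3. If water promotes settling, begin with dried oil and use only data collected before appreciable deposition. Later amplitude sweeps would not give film properties either.

4. Check adsorption separately by pendant drop at several pH values, against a particle-free blank and ideally with positive particles as a control. Lower tension supports adsorption if impurities are excluded, although unchanged tension still allows sparse adsorption.

5. If haze and unchanged tension accompany your endless rise, report probable sedimentation with no evidence of spontaneous adsorption, and quote no rate constant.

Support for this explanation is indirect and limited to one silica/octanol system, so find your own cutoff time. Choose the mixing time from actual emulsification tests. Vigorous mixing can overcome the repulsion, and your particles may still stabilize droplets.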